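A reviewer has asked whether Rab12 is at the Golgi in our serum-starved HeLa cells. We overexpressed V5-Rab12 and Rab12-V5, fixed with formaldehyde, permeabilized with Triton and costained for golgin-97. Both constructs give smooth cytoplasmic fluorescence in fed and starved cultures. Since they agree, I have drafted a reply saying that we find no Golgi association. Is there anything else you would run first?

Hold that reply. Both constructs produce plenty of cytosolic Rab12, so both can mask the same Golgi population. Your Triton arrived after crosslinking, too late to clear it.

Repeat the fed and starved conditions, this time opening the cells while they are unfixed. Use cold acetate buffer made from 20 mM HEPES at pH 7.2, 110 mM potassium acetate and 2 mM magnesium acetate. After two gentle washes, apply digitonin at 40 µg/mL in this buffer for five minutes on ice. Wash once, allow five minutes in fivefold buffer, and return to normal strength for a last wash. Then fix and label V5 and golgin-97.

Experience elsewhere is mixed, so validate the treatment alongside unextracted and untransfected cells. Soluble GFP should leave the cytoplasm, and golgin-97 should keep its pattern. Lengthen the digitonin step if GFP lingers, and shorten it if cells lift.

Report any Golgi signal as a pool that withstands extraction. These images cannot give the bound fraction in living cells or rule out additional sites.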